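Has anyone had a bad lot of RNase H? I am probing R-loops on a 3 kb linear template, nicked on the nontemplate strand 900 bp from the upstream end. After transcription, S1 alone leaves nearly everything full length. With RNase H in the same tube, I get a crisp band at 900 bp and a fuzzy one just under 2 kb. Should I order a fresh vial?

Your enzyme is probably working, because those sizes fit R-loops that begin at the nick.

RNase H restores duplex only if the displaced strand returns to its partner. Yours has a loose end, so it can peel off and pair with itself, probably as hairpins. While the RNA is present, it shields the template from S1. Once it is gone, there is a single-stranded gap to cut. Each gap starts at the nick, which explains the crisp 900 bp piece. The far edges vary, so gaps of 100–200 nucleotides leave a fuzzy piece at 1,900–2,000 bp.

To exclude contamination, compare no enzyme, each enzyme and both together on nicked and unnicked DNA, with and without transcription. Keep S1 low enough that the untranscribed, nicked sample barely breaks. If strong cleavage needs the nick, transcription and both enzymes, keep your vial. Loss of the S9.6 supershift will confirm that it removes hybrids.

This has not been established across many sequences, so also check whether your displaced strand is predicted to fold.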